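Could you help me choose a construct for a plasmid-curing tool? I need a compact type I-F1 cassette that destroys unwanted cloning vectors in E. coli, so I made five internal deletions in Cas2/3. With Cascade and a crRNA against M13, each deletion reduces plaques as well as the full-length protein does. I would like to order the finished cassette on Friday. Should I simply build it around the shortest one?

Hold the order. Cascade can block M13 unaided, so all five deletions could be inactive.

Choose by transformation instead. Give each deletion strain, the full-length strain and a strain lacking only Cas2/3 a multicopy plasmid with the matching protospacer and PAM, or a non-target plasmid. Induce, select for all plasmids, and divide non-target by target colonies per microgram across three independent experiments.

Expect partial interference even without Cas2/3. Build around the shortest deletion that clearly beats this baseline and approaches the full-length score. If none does, keep the whole protein.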